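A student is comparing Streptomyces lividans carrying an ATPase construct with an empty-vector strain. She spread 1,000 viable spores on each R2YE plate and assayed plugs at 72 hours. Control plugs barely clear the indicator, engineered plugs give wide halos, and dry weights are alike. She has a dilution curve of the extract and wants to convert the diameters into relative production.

Halos reflect production caused by the construct and by culture conditions. Near 10⁵ spores per plate, crowding can activate the control, probably through starvation, and hide chemical differences. Reports of this vary between labs, so check the control. Hers was plated at 10³ and is nearly inactive, so the ordinary calculation applies.

Diffusion gives a diameter d ≈ a + b·log₁₀(C) for concentration C. Subtracting the control's equation cancels a, leaving Δd ≈ b·log₁₀(C_engineered/C_control). Assuming similar active compounds, she can take the slope b from her curve and report a ratio of about 10^(Δd/b).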